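Seeing a molybdenum disulfide coating fade from a filter membrane, you might assume that it had oxidised. Yet a fresh, never-dried coating can simply peel away in water, probably because its contact with the support is poor. The general point is that surviving assembly does not prove that a layer will survive its next wetting.

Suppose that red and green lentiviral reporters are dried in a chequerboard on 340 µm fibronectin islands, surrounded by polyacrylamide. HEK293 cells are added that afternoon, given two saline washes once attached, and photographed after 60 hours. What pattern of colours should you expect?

Match the parts:

| Membrane | Array |
|---|---|
| Fresh coating | Vector and newly attached cells |
| Storage water | Saline washes |
| Floating film | Material possibly swept between islands |

Expect a chequerboard with a risk of wrong-coloured cells, which could be misread as mixed vector stocks. The explanation is untested, and the amount of mixing cannot be predicted.

The remedies differ. Brief drying secures the membrane's coating, but this vector is already dry, and rinsing can still increase cross-contamination. Left undisturbed, it mostly transduces cells where it was printed.

Remember to omit washes both before seeding and after attachment. Put cells straight onto the print at about 40% confluence, wait 30 minutes at room temperature, and transfer the dish smoothly to 37 °C in its original medium.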